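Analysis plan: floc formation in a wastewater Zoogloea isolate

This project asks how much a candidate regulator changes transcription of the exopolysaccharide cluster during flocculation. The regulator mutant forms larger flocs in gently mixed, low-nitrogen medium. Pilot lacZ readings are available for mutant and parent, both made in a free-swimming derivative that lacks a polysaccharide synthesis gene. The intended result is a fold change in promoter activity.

The primary estimate will come from newly built parent and mutant strains with all polysaccharide genes intact and the same single-copy reporter. The pilot pair cannot supply it, because a shared deletion cancels only when it does not interact with the regulator mutation. An interaction can make a negligible effect appear roughly twofold. Evidence comes from one promoter in another species, so distortion here could differ or be absent.

All four strains will grow together as separate cultures in gently mixed, low-nitrogen medium. Flocs and liquid will be dispersed together, with OD600 read from the assayed suspension. Persistent clumps will prompt a total protein check, since undercounted biomass inflates activity.

Miller units will equal 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). We will report the intact mutant-to-parent ratio, its confidence interval and the absolute difference.

Separately, a two-way ANOVA on log activity will estimate the regulator-by-background interaction. The free-swimming background will be accepted only if the ratios agree within a narrow interval. Otherwise, we will verify strains and normalisation and retain the intact estimate.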